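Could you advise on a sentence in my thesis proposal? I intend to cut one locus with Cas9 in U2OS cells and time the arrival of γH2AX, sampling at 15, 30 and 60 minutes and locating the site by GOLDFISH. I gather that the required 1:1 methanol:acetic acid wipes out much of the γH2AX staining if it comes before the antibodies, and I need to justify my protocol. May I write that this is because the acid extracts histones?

Call extraction the likely cause, since damaged epitopes could also contribute. You can say outright that acid before staining removes most γH2AX foci in U2OS cells. You can also say that cells fixed in methanol and fully stained keep their foci through the acid with no crosslinker, giving largely comparable counts, though contrast and colocalization decline in damaged cells. Findings differ from lab to lab, so include a check of your antibody under both orders against methanol alone. Write "likely through histone extraction", and stain every time point before adding acid.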